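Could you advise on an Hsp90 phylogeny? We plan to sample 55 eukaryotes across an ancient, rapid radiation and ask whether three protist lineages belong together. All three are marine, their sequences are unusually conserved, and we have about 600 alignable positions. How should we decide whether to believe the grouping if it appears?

Your candidates are unusual in a trait that can influence the very measure you would judge them by. Selection on such a measure tends to pick out that trait. Among Arabidopsis families infected with a wilt fungus, the least stunted can be the most colonised, probably because fast development goes with both, so apparent resistance may really be speed.

For you, apparent kinship may really be slowness, and you could report three unrelated lineages as one. Fast sequences can attract one another, stranding the least diverged in a strongly supported group held together by ancestral similarity. The evidence for this is limited, but it justifies a check.

Build a divergence ranking that ignores your tree. Tally unique substitutions at columns invariant in all but one or two sequences. Also generate 100 random sequences of alignment length and average composition, and see where parsimony places each, as they gravitate to divergent branches. Delete sequences or groups receiving at least 5%, and expect to repeat about four times. If low divergence alone predicts your trio, treat it as unresolved. If it cuts across the ranking and survives the usual model and sampling checks, accept it provisionally.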